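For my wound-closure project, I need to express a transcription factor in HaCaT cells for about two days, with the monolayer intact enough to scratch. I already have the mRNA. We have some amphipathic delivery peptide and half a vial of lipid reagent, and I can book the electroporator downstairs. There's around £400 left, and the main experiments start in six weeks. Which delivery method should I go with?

I'd start with the lipid, provided it is suitable for mRNA. It lets you transfect an attached, nearly confluent monolayer and scratch while expression is high. The peptide usually needs more optimisation, and electroporated cells use up part of your expression window reattaching.

1. In week one, run a 24-well pilot at 80 to 90% confluence, as fully confluent HaCaT cells transfect less well. Try 250 and 500 ng mRNA per well at two lipid doses, roughly 0.75 and 1.5 µL for MessengerMAX, or your reagent's recommended range. Change the medium after four to six hours.

2. Use GFP mRNA or stain for your factor to check coverage. I'd want at least 60 to 70% positive cells in an intact sheet, since untransfected cells dilute the effect.

3. In week two, measure your factor at 6, 24, 48 and 72 hours. Transcription factors often turn over quickly, so GFP won't tell you how long yours lasts. If it fades early, test a second, smaller dose at 24 hours.

4. In weeks three and four, rehearse the assay, scratching as soon as the sheet is confluent, ideally 12 to 24 hours after transfection. Include lipid-only and control mRNA wells, because RNA sensing can itself alter migration. Low serum or a titrated mitomycin C pretreatment helps separate migration from proliferation.

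If coverage is still poor after two pilots, move to electroporation, using the manufacturer's HaCaT or keratinocyte settings. Seed densely into two-well culture inserts, which need few cells and leave a clean gap once they attach. I'd only choose the peptide if it already works in HaCaT in your lab.

Keep the money until the pilot is read, apart from a little control mRNA, then spend it on either more lipid or cuvettes and inserts. If your lipid is meant only for DNA, buy a small mRNA-specific vial first. If your mRNA is unmodified, watch for toxicity, as keratinocytes respond strongly to foreign RNA.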